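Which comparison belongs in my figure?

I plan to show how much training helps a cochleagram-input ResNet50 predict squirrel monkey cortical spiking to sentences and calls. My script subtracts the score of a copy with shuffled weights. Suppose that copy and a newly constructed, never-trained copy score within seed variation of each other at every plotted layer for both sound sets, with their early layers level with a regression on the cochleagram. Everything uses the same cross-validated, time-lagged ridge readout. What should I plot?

Best answer: Plot the difference your script already computes.

Shuffling causes trouble when it produces a worse predictor than a fresh initialization does, since the extra gap then gets credited to training. This does happen with cochleagram-input ResNet50 models of squirrel monkey multi-unit activity, most strongly for vocalizations. In that event, you would switch to a default-initialized network carrying no trained weights, biases or normalization statistics.

In the case you describe, however, the two controls agree at every layer in the figure, for calls as well as sentences. Subtracting either gives the same answer within seed variation. Their early layers also match the input regression, so you have no shortfall there to investigate. This agreement tells you that the choice of control makes no difference to these results. It does not explain why, and any layer or sound set you add later needs its own comparison.

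Mention the agreement in the caption, draw the cochleagram model's score as a reference line, and go ahead with trained minus shuffled.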